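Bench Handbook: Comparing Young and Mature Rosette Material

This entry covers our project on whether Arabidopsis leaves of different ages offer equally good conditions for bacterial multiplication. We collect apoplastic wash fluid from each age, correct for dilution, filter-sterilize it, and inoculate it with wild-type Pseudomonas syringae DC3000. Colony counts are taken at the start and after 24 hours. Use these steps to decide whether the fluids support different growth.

1. Confirm that samples are cell-free. In living leaves, DC3000 can conceal resistance differences, probably through coronatine suppressing salicylic acid responses. Findings vary between labs, so check leaf assays with a coronatine-deficient strain too.
2. Proceed with wild type alone here, because filtered fluid contains no plant cells whose signaling could be suppressed.
3. Subtract initial from final log₁₀ CFU/mL to account for inoculum variation.
4. Compare ages with a confidence interval, using independent fluid collections as replicates. A tight interval around zero means the fluids support similar growth.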